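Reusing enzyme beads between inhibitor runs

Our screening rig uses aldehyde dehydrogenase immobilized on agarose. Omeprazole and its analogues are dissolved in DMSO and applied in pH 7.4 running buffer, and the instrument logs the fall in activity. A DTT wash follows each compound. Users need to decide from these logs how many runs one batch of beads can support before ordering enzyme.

A trace that flattens during DTT washing shows only that inactivation has stopped. Unacidified omeprazole-type drugs can leave cysteine adducts that survive reduction, probably as benzimidazole C2 thioethers.

1. Wash a treated portion with 5 mM DTT for 15 minutes. Evidence across enzymes is sparse, so ours needs testing.
2. Rinse thoroughly, because DTT interferes with thiol assays.
3. Compare activity and thiols with prewash and untreated values, since regeneration requires both to return.
4. Budget fresh beads for every compound unless they do, or inhibition will carry into later runs.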